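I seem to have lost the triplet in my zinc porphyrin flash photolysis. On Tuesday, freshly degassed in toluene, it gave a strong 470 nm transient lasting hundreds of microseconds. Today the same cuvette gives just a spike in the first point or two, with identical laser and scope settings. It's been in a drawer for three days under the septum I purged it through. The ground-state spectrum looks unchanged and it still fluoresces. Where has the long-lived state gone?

Oxygen has almost certainly leaked in through the pierced septum. The triplet still forms, but in air-saturated toluene it lasts only a few hundred nanoseconds, which is just a spike on Tuesday's timebase. Fluorescence survives because the singlet lives only about 2 ns, and the unchanged spectrum argues against decomposition.

1. Before touching the sample, look at 470 nm at about 200 ns per division, using 50 ohm termination. If your detector is fast enough, you should see the quenched decay. A shot with the probe light blocked will show how much is scatter or fluorescence.
2. Fit a new septum and bubble with argon or nitrogen for 15 to 20 minutes, using a vent needle. Pass the gas through toluene first to limit evaporation, and withdraw the vent before the inlet.
3. Measure straight away with Tuesday's settings. The return of the long decay confirms oxygen.

If it only partly recovers, purge longer and check the gas line for leaks or permeable silicone tubing. If that fails, make a fresh solution, since toluene can extract quenchers from rubber. Keep laser shots to a minimum while the sample is aerated, because it makes singlet oxygen.

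For samples that must last several days, use three or four freeze-pump-thaw cycles in a cuvette with a side bulb and a greaseless PTFE stopcock.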